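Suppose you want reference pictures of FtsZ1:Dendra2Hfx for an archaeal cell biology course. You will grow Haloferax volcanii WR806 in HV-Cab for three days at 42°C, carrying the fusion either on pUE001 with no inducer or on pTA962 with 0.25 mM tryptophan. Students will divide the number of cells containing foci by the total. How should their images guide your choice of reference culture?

Begin with what the camera records. Each cell has some number of spots, and each spot has an area and a brightness above background. Scoring reduces all this to 1 if any spot is detectable and 0 otherwise:

Share with foci = cells with at least one detectable spot / all cells.

A cell with several barely visible spots therefore counts the same as a cell with one intense focus. That is just how these cultures differ. Most stationary cells score 1 in both, but the multiple small spots of uninduced pUE001 have roughly a tenth the brightness of the single large pTA962 focus.

The share also says nothing about what happens when growth resumes. The weak spots clear within 12 hours without tryptophan, while around half of pTA962 cells retain foci after 18 hours with it. Continuous induction might be responsible, or the higher output of the pTA962 system might be. Changing both plasmid and medium gives a low baseline in either case.

The procedure must therefore recover the information that scoring discards, and give the weak spots time to clear.

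1. Grow the pUE001 preculture with no tryptophan, supplying 0.45 mM uracil and 0.16 mM thymidine. WR806 cannot make tryptophan alone, but the plasmid's trpA restores synthesis.
2. Choose settings that reveal the weakest spots without saturating the strongest, and hold them constant so that intensities are comparable.
3. Image supplemented plasmid-free cells to establish background.
4. Have students report brightness, size and spots per cell beside the share, with normal midcell rings in their own category.
5. Dilute the stationary pUE001 cells into fresh tryptophan-free medium. Signal falls as the foci clear, leaving only faint rings at 18 hours.
6. Take your reference pictures from this culture after 12 to 18 hours of regrowth.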